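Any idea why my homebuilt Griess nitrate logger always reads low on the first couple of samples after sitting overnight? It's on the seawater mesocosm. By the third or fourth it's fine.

My best bet is stale seawater in the inlet, where biofilm consumes nitrate overnight. Tomorrow, feed a standard in directly, bypassing the inlet, as the first run.

1. If it reads correctly, blame the inlet. Clean the tubing, change the filter and flush three to five line volumes before sampling. Swap any copper or brass parts for plastic and retest, since copper leaches into standing seawater and can suppress the Griess colour.
2. If it's low, try nitrite first the next morning. Low nitrite too suggests reagent draining back, degrading or forming bubbles in the lines. Prime longer, fit check valves and shield the tubing from light.
3. If only nitrate is low, the reduction step needs conditioning. Park a cadmium column in buffer, free of air, and run a high standard first. With vanadium, let the heater stabilise.

Failing that, schedule three discarded cycles at startup, or an hourly one overnight.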